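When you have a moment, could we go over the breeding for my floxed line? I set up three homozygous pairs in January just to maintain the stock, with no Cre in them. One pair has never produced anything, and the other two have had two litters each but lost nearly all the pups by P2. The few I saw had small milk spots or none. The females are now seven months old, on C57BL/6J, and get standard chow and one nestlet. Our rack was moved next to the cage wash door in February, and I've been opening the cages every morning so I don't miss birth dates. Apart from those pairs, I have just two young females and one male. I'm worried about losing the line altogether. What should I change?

Disturbance is most likely stopping the mothers from nursing. Move the cages away from the cage wash and check through the wall, leaving them unopened from two days before birth until about P5. Provide a shelter, 8 to 10 g of nesting material and breeder chow.

Put both young females with the young male now, since your older females are past their best, and swap in a proven sire if neither is pregnant within a month. Keep the two fertile pairs going.

Mate CD-1 foster mothers to deliver a day or two earlier, and transfer any pups lacking milk spots that same day. If fostered pups also die, suspect the floxed allele, especially if it retains neo.

For insurance, freeze sperm now and cross a proven male to young C57BL/6J females.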